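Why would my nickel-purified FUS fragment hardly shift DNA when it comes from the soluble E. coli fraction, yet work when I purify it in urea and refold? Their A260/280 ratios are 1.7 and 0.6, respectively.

Your soluble FUS is almost certainly loaded with bacterial nucleic acid, mostly RNA, which blocks probe binding. A ratio of 1.7 indicates heavy contamination, while 0.6 is clean protein. Urea releases the RNA so that it washes off the column.

To confirm, treat some soluble prep with DNase-free RNase A (about 20 µg/ml for 30 minutes at room temperature) and repeat the shift alongside untreated and RNase-only controls. If binding doesn't recover, bound DNA or protected RNA fragments may remain, or the protein may have precipitated. Spin it and check that the supernatant retains FUS, shows no nucleic acid on a gel, and reads about 0.5 to 0.7 after removing digestion products.

For a clean native prep:

- Digest the lysate with about 25 U/ml Benzonase and 2 mM MgCl2 for 30 to 60 minutes in no more than 150 mM NaCl, since high salt inhibits it.
- Wash the nickel resin with 20 column volumes of buffer containing 1 M NaCl, adding 1 M urea if needed.
- If the ratio remains above about 0.7, follow with a heparin column and a salt gradient, or try anion exchange, which can remove RNA that survives digestion.

FUS can aggregate or phase separate once stripped, so keep it dilute and leave any solubility tag on. Compare the preps' concentrations on a stained gel, because A280 will have greatly overestimated the soluble protein.

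Continuing with the refolded material is also reasonable, particularly for a disordered fragment. If yours includes the zinc finger, refold with reducing agent and 10 to 50 µM ZnCl2.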